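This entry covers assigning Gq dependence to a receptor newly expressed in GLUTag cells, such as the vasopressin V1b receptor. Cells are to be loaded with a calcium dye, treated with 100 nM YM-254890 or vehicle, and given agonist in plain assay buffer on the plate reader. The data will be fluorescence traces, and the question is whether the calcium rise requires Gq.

Use the standard inhibitor comparison. YM does complicate one kind of GLUTag experiment: it suppresses GLP-1 secretion evoked by forskolin plus IBMX, even without an introduced receptor. This assay reads calcium after agonist alone, so that problem does not arise and no substitute stimulus is needed.

1. Plate receptor-expressing and empty-vector cells together and load them identically. The empty-vector wells show whether the agonist also acts through something the cells already carry.

2. Pretreat with YM or matched vehicle. A concentration of 100 nM is roughly what robustly inhibits receptor-driven calcium flux in this line. For a new receptor, titrate and keep the lowest maximally inhibiting dose, so that you use no more drug than the block requires.

3. Record resting fluorescence before adding agonist, and include wells that receive only buffer. The resting value allows for differences in loading, and the buffer wells reveal any disturbance caused by the addition itself.

4. Challenge parallel wells with 15 mM KCl, with and without YM. Depolarisation raises calcium without the receptor, and YM spares this response. Its survival shows that treated cells can still produce a signal and that the dye can still report it.

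5. Subtract resting fluorescence from the peak and divide by the resting value. Correct for the buffer-only response, then compare YM with vehicle directly. Look through the raw traces too, since a missed injection can resemble inhibition in a table of peaks.

6. Word the conclusion in terms of calcium, because that is what was measured. Whether the receptor needs Gq to alter hormone release is a separate experiment.

When YM removes the receptor's calcium response and the KCl response remains, record the calcium rise as Gq-dependent.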